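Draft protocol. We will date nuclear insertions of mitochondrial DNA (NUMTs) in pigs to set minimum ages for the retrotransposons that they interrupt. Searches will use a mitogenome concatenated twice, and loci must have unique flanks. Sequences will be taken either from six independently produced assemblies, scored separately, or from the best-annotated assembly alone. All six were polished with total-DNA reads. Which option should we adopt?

Comments. Hits breaking at the ends of a circular genome are the familiar concern, and the doubled query handles that.

The choice matters because each target has a high-copy counterpart in the reads. Polishing may pull a low-copy sequence towards such a counterpart, and a single finished assembly gives no sign of it. A NUMT pulled towards mtDNA would look recent, and you would lose the evidence that the element it interrupts is ancient.

Take the first option. Some pig assemblies apparently overwrite an old NUMT with mitochondrial sequence, raising its identity from about 90% to 98% and making it roughly five times too young. The mechanism is unconfirmed, but disagreement between assemblies can expose the error.

1. Locate each orthologue by its flanks in all six assemblies.
2. Align every copy to the same mitogenome, and record its identity as well as its presence.
3. Flag any copy several points above the others, and don't average it in.
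4. Rebuild flagged loci from flank-anchored long reads or amplicons.
5. Date only corroborated sequences, and mark the rest as unverified and possibly much older.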